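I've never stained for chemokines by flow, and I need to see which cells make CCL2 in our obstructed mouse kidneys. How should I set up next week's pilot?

I'd run intracellular staining after a short brefeldin A incubation without stimulation, using two or three obstructed kidneys and their contralateral controls.

1. Perfuse with cold PBS, mince and digest for 30 minutes at 37°C in 1 mg/ml collagenase IV and 0.1 mg/ml DNase I. Include 5 µg/ml brefeldin, since CCL2 is rapidly secreted.
2. Filter at 70 µm, lyse red cells and incubate 2 million cells per well in complete medium with brefeldin for three to four hours. Give one extra well 100 ng/ml LPS as a positive control.
3. Block Fc receptors and stain for viability, CD45, CD11b, F4/80, Ly6C, Ly6G, CD31, PDGFR-beta and EpCAM, adding LTL lectin for proximal tubules.
4. Fix for 20 minutes in formaldehyde, then stain for 30 minutes in saponin buffer with PE anti-CCL2 (clone 2H5). This also detects surface-bound chemokine, so cells that capture it can resemble producers despite brefeldin and isotype controls. To see whether that matters for CCL2, stain a parallel aliquot cold and intact at the same antibody concentration, then fix and permeabilize it.
5. Set gates separately for each population and aliquot using fluorescence-minus-one and isotype controls, because tubular cells are very autofluorescent.

This week, titrate the antibody on macrophages treated with LPS and brefeldin, so that a negative kidney result is interpretable.

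Fix a slice of each kidney before digestion, too. Tubular cells are a likely source but survive dissociation poorly, and digestion itself can induce CCL2, so Ccl2 RNAscope on those slices is both your cross-check and your fallback. Producers should show both transcript and staining above their surface-only signal, since internal CCL2 can also be endocytosed.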